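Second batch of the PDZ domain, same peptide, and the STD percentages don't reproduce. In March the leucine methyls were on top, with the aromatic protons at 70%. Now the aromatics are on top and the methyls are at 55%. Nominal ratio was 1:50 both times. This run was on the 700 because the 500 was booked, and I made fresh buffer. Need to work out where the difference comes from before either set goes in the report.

My best bet is the change of spectrometer and settings, since batch and buffer are less likely to reverse the ranking. In order, I'll check these:

- The March methyls may have been directly saturated, because the same ppm offset is fewer hertz away on the 500. A peptide-only STD at each run's settings should be blank. If it isn't, I'll lower the power or move irradiation to about -1 ppm.
- Relaxation may be skewing the percentages. Aromatics usually have longer T1s than methyls and gain at long saturation times, and T1 changes with field. I'll compare saturation times and recycle delays, then measure T1s.
- The buffer may differ in D2O content, pH or salt, which affect saturation transfer or binding. I'll measure the pH and match the recipe.
- The new protein may be aggregated or partly inactive, which I'll check by concentration, 1D spectrum and gel filtration.

The quickest split is to run today's tube on the 500 with the March parameters and temperature. If the old pattern returns, it's the acquisition. Otherwise, I'll exchange both batches into one buffer and compare them, provided some March protein survives.

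Exchange broadening also grows with field, so I'll overlay each off-resonance spectrum on the peptide-only one. If the methyls broaden severely only with protein, I'll report them as probably involved and drop that run's percentages.

For the report, I'll record buildups from 0.5 to 5 s with a recycle time of about five T1s and normalize the initial slopes. Until then, neither map goes in as quantitative.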